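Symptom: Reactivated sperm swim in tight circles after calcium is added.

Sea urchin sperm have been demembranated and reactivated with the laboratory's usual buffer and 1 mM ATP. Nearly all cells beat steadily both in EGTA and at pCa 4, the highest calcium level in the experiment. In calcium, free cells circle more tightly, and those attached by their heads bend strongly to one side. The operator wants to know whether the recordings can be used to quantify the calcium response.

The usual approach is to keep the established ATP concentration and attribute the difference to calcium, which is flawed when that concentration prevents the calcium samples from reactivating. This can happen in demembranated zebrafish sperm, where 150–200 µM ATP may abolish beating at pCa 4 while some EGTA controls still move. The warning sign is a shortage of beating cells in calcium.

Here, nearly all cells beat at the highest calcium level, so the recipe already works in the condition that matters. Many species reactivate well at millimolar ATP. Keep 1 mM and use the recordings. Tighter circles are the expected result of a more asymmetric beat.

Select head-attached cells whose flagella move freely, and trace five or more frames through one complete cycle. Regress the pooled tangent angles on arc length, using θ(s) = κs + b, and compare |κ| between treatments. If the residuals lean to one side, examine regions of the flagellum separately. State the beating fraction for each solution with the result.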